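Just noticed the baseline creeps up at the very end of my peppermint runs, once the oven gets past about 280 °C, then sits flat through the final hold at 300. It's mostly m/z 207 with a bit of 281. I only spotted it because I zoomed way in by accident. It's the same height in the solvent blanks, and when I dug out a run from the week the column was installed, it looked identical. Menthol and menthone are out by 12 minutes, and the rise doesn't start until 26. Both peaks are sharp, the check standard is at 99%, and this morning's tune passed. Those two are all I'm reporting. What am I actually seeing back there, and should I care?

You're seeing normal column bleed, and it has no bearing on your menthol and menthone results. As the oven gets hot, the siloxane stationary phase sheds small cyclic fragments, which give those characteristic ions at m/z 207 and 281. The rate depends on temperature, so the baseline climbs with the ramp and levels off during the hold.

The matching blanks show that it isn't coming from the peppermint, and the match to installation week shows that it isn't getting worse. Your peaks are out 14 minutes before it starts, so there's nothing to subtract or fix. Keep the final hold to clear out heavier material, provided 300 °C is within your column's isothermal limit.

It would only deserve another look if one of these things happened:

- If the plateau climbs over several weeks or jumps after a cylinder change, check for air leaks and a spent oxygen trap, since oxygen damages a hot column.
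- If the rise starts much earlier and menthol begins tailing, check for leaks, change the liner and trim the inlet end before considering a new column.

Save one of today's blanks with the installation run as a reference. Comparing them at the same scale and detector settings after maintenance takes a minute. Otherwise, carry on as you are.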